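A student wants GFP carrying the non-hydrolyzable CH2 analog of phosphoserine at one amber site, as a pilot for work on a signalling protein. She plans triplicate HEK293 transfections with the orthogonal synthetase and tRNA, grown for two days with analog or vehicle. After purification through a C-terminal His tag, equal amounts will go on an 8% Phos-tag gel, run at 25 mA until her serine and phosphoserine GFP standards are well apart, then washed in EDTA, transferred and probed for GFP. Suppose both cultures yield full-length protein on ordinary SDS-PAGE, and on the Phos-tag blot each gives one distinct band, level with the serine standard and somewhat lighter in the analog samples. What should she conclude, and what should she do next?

Full-length protein in the vehicle cultures shows that the amber codon can be read without the analog, so expression alone says nothing about incorporation. A natural amino acid may be inserted by readthrough or mischarging. Alternatively, the synthetase may load cellular phosphoserine, which phosphatases then convert to serine. Either product would probably run with the serine standard, and either could also dominate when analog is supplied.

The gel itself is an unlikely culprit, since the standards separate, and the EDTA wash with a visible phosphoserine standard argues against a general transfer failure. Loss of the modification during purification is also implausible, because phosphatases cannot cleave the carbon-phosphorus bond. However, neither standard contains the analog. A phosphonate would be expected to bind Phos-tag, but its different acidity and geometry leave the size and sharpness of its shift at this site uncertain.

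That matters for the lighter band. With equal amounts loaded, the missing signal could belong to analog-containing protein spread too thinly along the lane to form a visible band. Lower expression would not explain it if loading was truly matched for GFP, although differences in purity or blotting easily could. The faintness is therefore compatible with partial incorporation but cannot measure it, and another identical blot would leave the same ambiguity.

She should conclude that there is substantial analog-independent suppression and that incorporation is unproven, with most of the detected protein probably unmodified. Before changing the expression system or moving to the signalling protein, she should submit the remaining analog and vehicle samples for tandem mass spectrometry of the peptide spanning the amber site. The search should allow for natural substitutions and distinguish the analog, 78 daltons above serine, from phosphoserine, 80 daltons above it.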